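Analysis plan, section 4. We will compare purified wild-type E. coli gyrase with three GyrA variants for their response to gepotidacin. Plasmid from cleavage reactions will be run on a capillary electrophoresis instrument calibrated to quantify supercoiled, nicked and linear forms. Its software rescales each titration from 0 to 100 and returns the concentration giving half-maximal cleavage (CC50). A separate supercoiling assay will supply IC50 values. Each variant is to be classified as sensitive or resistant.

The software's rescaling removes a quantity that the classification needs, namely how much DNA each enzyme breaks. A gepotidacin-resistant variant of E. coli gyrase can lose most of its maximal cleavage with no rise in fitted CC50 or IC50. Once stretched to 100, its curve can pass for wild type. The IC50 offers no safeguard, since it tracks catalysis.

We will therefore export the calibrated amounts and analyse them as follows.

1. All enzymes will be assayed at one concentration, from zero drug to saturation.
2. Nicked plasmid will be expressed as a percentage of input, because gepotidacin induces only single-stranded breaks.
3. Each enzyme's drug-free value will be subtracted from its saturating value to give a net plateau.
4. That plateau will be tabulated beside the wild-type plateau, IC50 and CC50.

The loss needed to make cells resistant is not established, so intermediate losses will be reported numerically. A collapsed plateau will count as evidence for enzyme resistance. We will reserve the classification "sensitive" for variants that largely retain both potency and plateau.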